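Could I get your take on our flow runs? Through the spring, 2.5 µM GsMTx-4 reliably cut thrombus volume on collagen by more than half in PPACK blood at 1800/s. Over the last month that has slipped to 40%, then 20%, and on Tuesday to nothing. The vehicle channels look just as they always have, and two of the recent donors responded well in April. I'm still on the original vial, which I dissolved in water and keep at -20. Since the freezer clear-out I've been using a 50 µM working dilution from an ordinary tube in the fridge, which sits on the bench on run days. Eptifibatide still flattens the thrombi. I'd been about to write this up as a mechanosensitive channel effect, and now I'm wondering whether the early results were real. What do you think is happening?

My best bet is that your working dilution has lost potency and the spring results were real. GsMTx-4 is amphipathic and sticks to ordinary plastic, and weeks of fridge storage and bench warming invite degradation. Unchanged vehicle channels, previously responsive donors and a working eptifibatide control all point to the peptide. Less likely, the frozen stock also suffered, through repeated thawing or warming during the clear-out.

To tell these apart, run one donor's blood with vehicle, the fridge dilution and a fresh dilution of the frozen stock, both at 2.5 µM with matched volumes and preincubation. Order a new vial now and include it if you can. If the fresh dilution works, the fridge tube was the problem. If only the new vial works, the stock has gone too. If neither does, check your dilution arithmetic and compare collagen lot and incubation time with April's.

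From now on, freeze concentrated single-use aliquots in low-binding tubes, dilute on the day and discard leftovers.

Before writing up, repeat the result in a few donors with the new vial, and exclude all runs using the fridge dilution by date, whatever they showed. In those repeats, also compare 1 µM NF449, a P2X1 antagonist, with NF449 plus peptide. At your dose GsMTx-4 can partly inhibit this ATP-gated channel, which supports thrombus growth, so the vehicle comparison may overstate the mechanosensitive share. Describe the effect as GsMTx-4-sensitive, since the peptide acts through the membrane and cannot identify a particular channel by itself.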